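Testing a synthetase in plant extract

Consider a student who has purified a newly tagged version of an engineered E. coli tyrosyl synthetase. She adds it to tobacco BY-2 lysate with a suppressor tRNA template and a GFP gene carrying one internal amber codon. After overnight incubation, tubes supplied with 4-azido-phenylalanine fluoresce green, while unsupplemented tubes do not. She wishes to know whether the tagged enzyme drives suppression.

Dependence on an amino acid does not establish dependence on an enzyme. BY-2 extract can produce this pattern without added synthetase, apparently because resident enzymes charge the suppressor with the azide. The deciding comparison is therefore between otherwise identical tubes with and without the purified protein.

Suitable starting amounts are 5 mM analogue, 25–75 nM PCR-generated tRNA template and 1–5 µM synthetase. Prepare replicates of the complete reaction (C), the synthetase omission (H), the analogue omission and an amber-free reference (R). Subtract a template-free blank from each. Host-only suppression is H/R, and the gain from the enzyme is (C − H)/R. Only a reproducible gain demonstrates activity.

When C equals H, the enzyme may be inactive or its effect hidden. If both are close to R, use less analogue or tRNA and repeat across enzyme concentrations, starting at zero. O-propargyl-tyrosine offers a further check if the enzyme accepts it, though it needs its own omission controls.

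Host charging is inferred from sparse fluorescence evidence, and the responsible enzyme is unknown. Measure H anew for each analogue, tRNA and lysate.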